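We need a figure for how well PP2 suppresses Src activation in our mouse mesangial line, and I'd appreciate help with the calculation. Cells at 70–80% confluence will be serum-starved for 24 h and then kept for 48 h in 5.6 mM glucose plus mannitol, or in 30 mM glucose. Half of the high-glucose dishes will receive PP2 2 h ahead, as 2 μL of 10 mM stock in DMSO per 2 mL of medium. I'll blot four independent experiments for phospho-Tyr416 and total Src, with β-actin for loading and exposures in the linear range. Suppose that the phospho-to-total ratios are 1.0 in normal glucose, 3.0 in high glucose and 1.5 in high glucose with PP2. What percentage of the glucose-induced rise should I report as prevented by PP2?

I'll start with what the band measures. The antibody reports phosphorylation of the activation loop, and dividing by total Src corrects for changes in Src abundance. That loop is conserved, so relatives such as Fyn and Yes can contribute at about the same size. They would have to dominate the band and behave differently to change the picture much. PP2 inhibits them too, so I see this mainly as a reason to label the signal as Src-family phosphorylation.

Next I ask what I would see if PP2 did nothing. The treated dishes should stay near 3.0, unless their DMSO lowered the signal. Adding 2 μL to 2 mL gives 10 μM PP2 and 0.1% DMSO. To explain the result, that much solvent would have to halve phosphorylation, and even shifting the answer by ten percentage points would need a fall of 0.2 units. At 0.1%, DMSO usually has little effect, whereas 10 μM PP2 is ample to inhibit Src. I would add matching DMSO to the other dishes, but I don't consider it a credible explanation for this drop.

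Finally, PP2 may also lower basal phosphorylation. That matters if you want to claim a selective block of the glucose response, which would need a normal-glucose dish with PP2. It doesn't alter how much of the excess over untreated normal glucose has been removed, which is the usual meaning of this figure. The mannitol already accounts for osmolarity, provided it matches the extra glucose.

So glucose raises the ratio by 3.0 − 1.0 = 2.0, and PP2 removes 3.0 − 1.5 = 1.5 of that, giving 75%. I would report that 10 μM PP2 prevented 75% of the high-glucose-induced rise in phospho-Tyr416 relative to total Src, taking the normal-glucose mannitol control as baseline. The 50% fall from 3.0 to 1.5 describes the whole signal, including that baseline.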